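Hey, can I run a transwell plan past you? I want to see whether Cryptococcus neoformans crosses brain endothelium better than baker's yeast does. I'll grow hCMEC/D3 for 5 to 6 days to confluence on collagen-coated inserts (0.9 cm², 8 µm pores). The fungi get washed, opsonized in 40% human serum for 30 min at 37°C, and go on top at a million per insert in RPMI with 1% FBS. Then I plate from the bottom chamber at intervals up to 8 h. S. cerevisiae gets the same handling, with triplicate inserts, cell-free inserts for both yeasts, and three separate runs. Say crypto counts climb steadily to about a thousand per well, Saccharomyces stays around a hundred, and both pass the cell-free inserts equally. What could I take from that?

Let's follow each yeast through the day. First it spends half an hour in human serum, getting coated with complement, although its wall protects it from lysis. Then it lands in warm RPMI, settles onto the endothelium and, if it crosses, waits below until we plate it.

That wait could matter, because Cryptococcus may grow better than baker's yeast in this medium at 37°C. Could we be counting daughters? We'd need a little over three extra doublings to explain tenfold. That means roughly one every 2.4 hours, starting immediately, with Saccharomyces not dividing at all, which is a stretch after transfer into lean medium. Our cell-free inserts also expose both yeasts to that medium, so equal counts over the same time course argue against a large growth or survival difference.

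Now suppose our yeast lands beside a gap. We're recovering only 0.1% of the inoculum, and hCMEC/D3 layers aren't especially tight, so a few uncovered pores could contribute. But Saccharomyces is similar in size, meets equivalent monolayers and passes bare pores equally well. Existing gaps might explain its hundred colonies, but they are unlikely to give crypto ten times as many.

So we can take the result as evidence that Cryptococcus crosses this endothelial model better than S. cerevisiae, with about tenfold higher viable recovery, roughly 0.1% against 0.01% of input by eight hours. The counts leave the route open, since crypto could travel through cells, loosen junctions or cause local damage.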